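Dear colleague,

A stock adopted for one purpose can be defective for another, and the experiment usually gets the blame.

Fly geneticists use chromosomes bearing the sterility transgene ovoD to obtain embryos lacking a maternal gene product. Combine one common version with a grainyhead mutation, however, and the required mothers never appear, probably because the transgene itself has damaged that gene.

Dengue researchers routinely use mice without interferon receptors. A drug acting on host cells can fail in those animals yet work in normal cells, possibly because it needs interferon signalling. In both fields, the standard material seems to lack something that nobody thought to ask about. That brings me to your plan.

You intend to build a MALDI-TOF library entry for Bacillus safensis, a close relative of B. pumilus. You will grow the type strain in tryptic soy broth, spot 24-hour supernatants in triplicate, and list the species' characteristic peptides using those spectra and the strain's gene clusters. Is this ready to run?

You are letting one established stock speak for a species. Like the flies and mice, it was never chosen for the function you need. If it makes no lipopeptide, its spectra will understate the species, while its genome will promise peaks that aren't there. For your strain this is only a suspicion. But the B. pumilus and B. licheniformis type strains do lack their signature lipopeptides despite having the clusters. Nobody knows why, so there is no particular mutation to screen for, and the check must be chemical.

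Please add a confirmed pumilacidin producer and several independent B. safensis isolates. Prepare surface extracts in 50% acetonitrile with 0.1% trifluoroacetic acid, and look for a 14 Da ladder around m/z 1050–1150. Pumilacidins remain largely on cells, and your supernatants may offer mainly bacillibactin, which identifies no species. Confirm assignments by fragmentation, and list products strain by strain, marking genome predictions as candidates.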